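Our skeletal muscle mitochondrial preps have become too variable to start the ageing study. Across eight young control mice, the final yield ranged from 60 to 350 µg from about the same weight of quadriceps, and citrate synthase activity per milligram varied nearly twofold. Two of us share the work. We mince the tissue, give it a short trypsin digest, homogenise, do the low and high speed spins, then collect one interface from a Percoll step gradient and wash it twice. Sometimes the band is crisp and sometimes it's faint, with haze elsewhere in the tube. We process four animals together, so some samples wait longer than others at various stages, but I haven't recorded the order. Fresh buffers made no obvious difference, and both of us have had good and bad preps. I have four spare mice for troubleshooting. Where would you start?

I'd start with the trypsin step. Uneven exposure while samples queue could change both mitochondrial release and banding, which fits the haze and both of you having bad preps. Variable homogenisation comes next, followed by losing loose pellets during Percoll washes.

Pool and mince both quadriceps from one mouse, then divide into four. Process two portions promptly, leave one in trypsin three times longer, and hold one on ice for 45 minutes after stopping digestion. Fix the enzyme-to-tissue ratio, temperature and stroke count, and stop with excess soybean trypsin inhibitor. Repeat with a second mouse.

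Keep every fraction and measure total citrate synthase activity against the homogenate. Activity in the low-speed pellet means incomplete disruption, so mince finer or add strokes. Activity in the haze after longer digestion implicates trypsin, so stagger and time each digest. Check below your usual interface too: protease can make intact mitochondria band denser, probably by releasing attached buoyant membranes, though a tissue digest may not do this. If that fraction is active, intact and clean, collect it routinely. If holding alone hurts, process two animals at a time. Activity in the washes calls for diluting the band tenfold and aspirating rather than pouring.

Use the last two mice to test the revised method, each of you taking half the pooled mince. If the gradient remains erratic, use washed crude mitochondria where purity allows.

For the study, balance ages within batches and record order and recovery, since old mitochondria may band differently and one interface could bias the comparison.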